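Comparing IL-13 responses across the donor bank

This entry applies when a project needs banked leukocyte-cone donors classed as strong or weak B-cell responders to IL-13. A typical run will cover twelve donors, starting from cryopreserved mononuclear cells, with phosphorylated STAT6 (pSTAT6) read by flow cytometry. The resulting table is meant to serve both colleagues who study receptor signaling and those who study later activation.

Early signaling and later activation can diverge: B cells from an occasional donor give high pSTAT6 but do not go on to induce CD23. Evidence from donors is still sparse. Because pSTAT6 alone would class these people as strong responders, always compare the two before filling in the table.

1. Thaw the cells and enrich B cells by negative selection, which leaves them free of selection antibodies.
2. Set up two cultures per donor, one with 20 ng/mL IL-13 and one without, so that each donor has their own control.
3. Sample for pSTAT6 at 30 minutes to capture the early signal. Keep the remaining cells growing, since the later response has to be measured directly.
4. After one day, stain for viability, CD19 and CD23. Gate on live B cells so that dead cells aren't counted as nonresponders. Do not swap in germline IgE transcription, which IL-13 alone does not induce under these conditions.
5. Calculate induction as treated minus untreated percent CD23-positive, both from this harvest. Freshly isolated cells make a misleading baseline because their CD23 is highly variable and soon declines without a stimulus.
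6. Graph induction against pSTAT6 for all donors. This is the step that shows whether one can represent the other, and spot checks can overlook rare exceptions.
7. Rerun donors whose readouts disagree, to confirm that the result recurs in viable cells.

Do not enter a cause on the strength of these data. A natural truncated IL-13Rα1 isoform separates the two readouts in engineered cells, but in donors it remains one candidate, and differences in post-thaw survival are not excluded.

Where the readouts agree, accept pSTAT6 as a proxy for CD23 induction in the donors tested. Where disagreement recurs, class donors by pSTAT6 for signaling projects and by CD23 induction for projects on later activation.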